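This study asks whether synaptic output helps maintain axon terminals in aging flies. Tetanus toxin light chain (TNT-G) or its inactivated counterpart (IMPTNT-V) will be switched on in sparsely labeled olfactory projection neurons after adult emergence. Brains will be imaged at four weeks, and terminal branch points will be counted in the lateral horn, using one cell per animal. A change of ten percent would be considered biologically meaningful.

Groups. A reporter-only cohort will share the driver, background, induction and age of both toxin cohorts. It is required because IMPTNT-V may retain activity and can itself affect branching. Used as the sole reference, it could make a meaningful change appear to fall below our threshold. It remains in the design to control for transgene expression.

Estimates. With R, I and T denoting the reporter-only, inactivated and active means, we will present T − R as the total effect, I − R as the control effect, and T − I as the increment from active toxin. All will carry 95% confidence intervals.

Decision rules. IMPTNT-V will count as neutral only if the whole interval for I − R lies within plus or minus ten percent of R. If I is intermediate, T − I will be flagged as a possible underestimate. If both lines shift equally, we will report a change of unresolved cause.

Limitations. Prior evidence for a control effect is slight and concerns a different neuron, so no fixed adjustment will be applied. Claims about neural activity will await replication with Kir2.1.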